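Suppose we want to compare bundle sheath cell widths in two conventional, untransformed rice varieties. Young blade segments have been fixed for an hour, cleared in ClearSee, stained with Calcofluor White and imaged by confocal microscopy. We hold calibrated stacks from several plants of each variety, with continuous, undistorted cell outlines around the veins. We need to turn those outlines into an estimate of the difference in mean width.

Begin with what makes a pixel bright. Approximately, recorded intensity is I = kNT + B, where N is the amount of working fluorophore, T is the fraction of light transmitted, k describes the fluorophore and instrument, and B is background. Clearing helps by raising T.

If the fluorophore is a protein made by the living leaf, then N = sN₀, where N₀ is the original amount and s is the fraction surviving preparation. A fall in s can cancel the gain in T, leaving transparent tissue with falsely dark cells. In rice blades treated with ClearSee, s depends on both protein and fixation. Under cycled vacuum, 1.5 hours of fixation is enough for mKOκ, tdTomato and mTurquoise2, but mClover3 requires prior scraping and three hours. Neither scraping nor overnight fixation keeps enough mNeonGreen. This guidance is qualitative and supplies no numerical value for s.

Here the plants are untransformed, and the signal comes from a wall dye applied after clearing. No reporter had to survive, so s never enters the expression. Fixation only had to preserve the anatomy, and the outlines are intact. The usual measurement therefore follows directly.

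1. Select the same vein class and position along the blade in both varieties, with the variety names concealed.
2. View each cell at its middle, and draw a line across it perpendicular to the vein's long axis.
3. Locate the two intensity peaks where that line crosses the walls. Since dye is concentrated in walls, these peaks mark the cell boundaries.
4. Calculate width as w = np, where n is the peak separation in pixels and p is the pixel size.
5. Average the widths within each plant, since cells from one plant are not independent replicates.
6. Subtract one variety's mean from the other's, and calculate a confidence interval from the variation among plants.

The stacks already collected can be used as they are.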